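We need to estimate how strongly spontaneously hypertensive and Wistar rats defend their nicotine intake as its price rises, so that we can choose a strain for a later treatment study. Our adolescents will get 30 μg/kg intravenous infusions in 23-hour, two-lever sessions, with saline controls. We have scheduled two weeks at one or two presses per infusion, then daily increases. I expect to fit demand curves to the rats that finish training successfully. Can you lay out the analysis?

Settle who enters those curves first. In this preparation, some rats take considerable nicotine without reliably preferring the active lever while infusions are cheap, then discriminate during demand testing. Hypertensive rats meet the early criteria less often than Wistar rats, and counting late discriminators narrows the gap. Stopping every early failure would leave you choosing a strain from curves that describe early discriminators only.

1. **Set the rules in advance.** You need a cutoff for substantial intake and a window for scoring discrimination during escalation. Neither is established. Start the cutoff from the saline limit below and adjust it for your preparation.
2. **Score training.** Use the latest three consecutive sessions. Passing requires an average active-to-inactive ratio of at least 2:1 and mean infusions above the upper 95% confidence limit of the saline mean for the same sessions.
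3. **Escalate two sets of rats.** Take the passers and the substantial-intake rats whose only failure is discrimination. No later analysis can recover the curve of a rat you stopped here.
4. **Score the second set again.** Those reaching 2:1 within your window are late acquirers. Fit their demand data along with those of the early acquirers.
5. **Calculate the strain gap twice.** Subtract the percentage of hypertensive rats acquiring from the Wistar percentage, first treating late acquirers as failures and then as acquirers. Matching gaps mean the rule leaves that comparison unaffected.
6. **Show intake for everyone.** Across all animals, hypertensive rats press the active lever less and take less nicotine at low requirements, a difference that involves no classification.

Don't read a gap that loses significance as proof that the strains are alike. Retesting failures can only raise the counts, and the later count answers a different question, namely who qualifies given more testing. Choose your strain with the demand curves, both acquisition counts and overall intake in front of you.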